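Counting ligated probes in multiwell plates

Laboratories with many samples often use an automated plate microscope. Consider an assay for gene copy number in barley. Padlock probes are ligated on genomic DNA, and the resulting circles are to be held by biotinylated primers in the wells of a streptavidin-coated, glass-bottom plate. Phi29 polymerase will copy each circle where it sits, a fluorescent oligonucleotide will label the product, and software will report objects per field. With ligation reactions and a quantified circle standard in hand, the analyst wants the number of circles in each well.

The usual approach is to amplify in ordinary phi29 buffer and call each object one circle, but on streptavidin-coated glass the products spread into faint, irregular shapes with several intensity peaks. Software misses some and splits others. The remedy is to include 15% PEG 4000 during amplification, which gives about one bright, round spot per captured circle. Compaction oligonucleotides give far fewer spots and add nothing to PEG.

1. Capture the circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then wash twice. Expect about half to bind. Do not dry samples down, because nearly all circles then go undetected.
2. For each 50 µl, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water.
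3. Incubate the plate sealed and humidified for two hours at 37 °C. Wash twice. The products keep their shape once the PEG is gone.
4. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate. Wash, and image at least three fields per well at 20×.
5. Calculate total spots as mean spots per field × well area ÷ field area.
6. Estimate captured circles as input minus unbound circles, using digital PCR across the ligation junction. Spots per captured circle should approach one.
7. Confirm that a dilution series has a log-log slope near one. The range is roughly 1 fM to 10 pM, depending on well geometry, and spots merge above it.

The 15% optimum rests on one slide type, so compare 0, 10, 15 and 20% PEG on the plate, judging count, brightness and roundness. Calibrate ligation and capture losses separately before converting spots to gene copies.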